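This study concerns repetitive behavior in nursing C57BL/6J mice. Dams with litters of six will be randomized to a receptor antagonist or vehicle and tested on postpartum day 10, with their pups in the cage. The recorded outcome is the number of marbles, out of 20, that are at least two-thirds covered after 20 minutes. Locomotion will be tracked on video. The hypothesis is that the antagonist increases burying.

Declaring the assay a failure because vehicle dams score near zero would be a mistake here. Pups suppress burying to about one marble, which conceals decreases and makes separation necessary when a reduction is predicted. Our hypothesis predicts an increase, for which nearly the whole scale is available. Litters will therefore stay with their mothers. We will score cages blind, compare groups with a permutation test, and report the antagonist mean minus the vehicle mean with a 95% confidence interval. Locomotion will be compared between the same groups to assess general hyperactivity.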